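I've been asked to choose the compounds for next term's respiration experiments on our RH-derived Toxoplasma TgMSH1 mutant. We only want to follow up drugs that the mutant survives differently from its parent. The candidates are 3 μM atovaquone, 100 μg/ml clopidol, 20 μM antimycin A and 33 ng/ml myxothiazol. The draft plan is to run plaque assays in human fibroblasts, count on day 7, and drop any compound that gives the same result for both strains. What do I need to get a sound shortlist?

A well without plaques can still hold living parasites. In atovaquone, both of these strains give empty wells on day 7, yet by day 12 the mutant makes about two-thirds of its drug-free count and the parent about one-sixth. Day 12 separates them in my other three candidates too. The draft rule would have me discard atovaquone and put the rest of the shortlist at risk.

So I'll leave each drug on, look through spare wells at high magnification around day 6 for healthy vacuoles, and fix all treated wells together on day 12. Solvent controls can go on separate plates, to be fixed before their plaques merge. I'll stain with crystal violet, calculate 100 × drug plaques / solvent plaques, and note both dates. Pyrimethamine makes a useful specificity control, since the mutant gains no advantage there.

My hunch is that the survivors keep ticking over slowly, though I wouldn't be shocked if they sat still until the drug wore off. The shortlist depends only on the counts. I'll advance each compound in which the mutant's day-12 survival exceeds the parent's.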